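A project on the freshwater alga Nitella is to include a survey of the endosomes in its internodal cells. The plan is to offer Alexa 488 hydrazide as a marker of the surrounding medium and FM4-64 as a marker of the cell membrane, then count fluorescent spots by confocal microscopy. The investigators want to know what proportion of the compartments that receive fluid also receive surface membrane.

Begin by loading both dyes together for 45 minutes on ice, with a chase of about 40 minutes at room temperature. In the endoplasm of Chara australis branchlet internodes, this puts detectable FM4-64 in more than 90% of Alexa-positive endosomes. The obvious alternative, a 10 minute warm pulse with a 20 to 30 minute chase, does so in fewer than 60%. Incomplete overlap between FM dyes and other endocytic markers occurs beyond Chara, but an equal benefit in Nitella is not established, so the procedure includes a check.

1. Prepare 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together in the alga's usual medium, and chill the solution.
2. Immerse the cells and hold them on ice for 45 minutes.
3. Wash, then leave them in dye-free medium at room temperature for about 40 minutes. In Chara, cytoplasmic Alexa spots appear only after warming.
4. Image the endoplasm in both channels, using fixed acquisition settings and detection thresholds.
5. Count double-labelled, Alexa-only and FM4-64-only spots in each cell.
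6. Calculate the co-labelled share as double-labelled spots divided by the sum of double-labelled and Alexa-only spots. Keep this distinct from intensity correlation, which may be modest even when almost every Alexa spot has both dyes.
7. Before giving single-labelled spots a biological meaning, run 10 minute and 45 minute room-temperature loads beside the cold load, with identical wash, chase and imaging. The two warm loads reveal the effect of duration, and the two long loads reveal that of temperature.

The last step matters because the extra time, by making faint FM4-64 spots visible, may account for the benefit. Cold may also change trafficking, so high overlap cannot disprove sorting. Start the survey with the long cold load, and make no claim of separate uptake routes from a brief warm pulse alone.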